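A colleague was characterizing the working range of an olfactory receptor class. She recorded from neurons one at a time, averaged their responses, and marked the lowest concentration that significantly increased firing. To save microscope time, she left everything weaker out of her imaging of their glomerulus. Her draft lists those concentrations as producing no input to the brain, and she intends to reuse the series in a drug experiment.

The omitted concentrations need to be tested. Her recordings limit how large the response could be, but leave room for a small one. Because every imaging trial combines many converging axons, it can reveal activity that an average of several electrode recordings misses.

She should estimate the remaining plausible increase, Δr, using her confidence limits and concentration curve, and measure the trial-to-trial standard deviation of firing rate, σ. For N axons, detectability is at most Δr√N/σ. With dense labeling and clear spiking one step higher, a small calcium signal is a reasonable prediction. Strongly correlated noise or poor optics could remove it, and the supporting evidence is limited.

To find out, she should extend the series downward, treat all labeled terminals in the glomerulus as one region, and average ΔF/F within animals. A real response should beat solvent and rise with dose.

The drug experiment also needs spike curves with and without treatment. Drugs acting on GABA receptors, for example, can shift terminal calcium without any change in receptor sensitivity.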